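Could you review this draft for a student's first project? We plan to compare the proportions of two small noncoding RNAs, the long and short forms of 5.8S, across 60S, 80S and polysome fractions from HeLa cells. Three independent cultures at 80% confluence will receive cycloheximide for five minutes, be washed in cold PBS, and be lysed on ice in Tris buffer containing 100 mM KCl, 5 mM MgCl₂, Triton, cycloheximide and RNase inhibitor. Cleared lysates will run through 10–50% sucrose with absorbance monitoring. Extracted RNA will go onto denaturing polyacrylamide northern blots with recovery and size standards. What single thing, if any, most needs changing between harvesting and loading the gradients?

For this comparison to work, I need ribosomes to stay in the fractions they occupied in the cell, and each to keep its original 5.8S form.

The most vulnerable step looks like the PBS wash, which has no stated cycloheximide. Binding is reversible, so drug could wash out, ribosomes could run off, and former polysomes could enter the 60S and 80S pools, flattening a real difference. But runoff requires elongation, which is negligible in cold PBS, and the lysis buffer restores the drug. Nor should magnesium-free PBS dissociate ribosomes inside intact cells. Once they are lysed, 5 mM magnesium and 100 mM KCl are ordinary conditions for preserving polysomes.

Could the ratio itself change? The forms differ by a few nucleotides at the 5′ end, established during biogenesis. Both are base-paired to 28S within the subunit, so I see no plausible exchange or selective loss in this buffer. Trimming that neatly converts long to short is unlikely in assembled ribosomes on ice, and general degradation would show on the blot. Because both forms are measured in the same lane, differences in fraction recovery largely cancel.

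Nuclear pre-60S particles could contaminate the 60S fraction, but Triton at this salt and magnesium concentration leaves nuclei largely intact for removal during clearing. Substantially extended precursors would also separate on the denaturing gel. The 80S peak will include vacant ribosomes, which higher salt could split, but that would move their large subunits into the 60S pool and change the populations being compared. The stated question concerns fractions and doesn't require every monosome to be translating. Cultures at 80% confluence should provide adequate polysomes, and the absorbance traces will reveal any gross collapse.

I see little risk that these steps would create or hide a difference between the two forms, so I would change nothing between harvesting and loading and let the student go ahead as drafted.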